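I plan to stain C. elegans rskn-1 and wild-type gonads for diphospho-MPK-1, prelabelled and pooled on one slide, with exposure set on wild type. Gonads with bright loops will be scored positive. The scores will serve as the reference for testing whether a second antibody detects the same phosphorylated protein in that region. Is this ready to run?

Best answer: You are scoring an upstream signal, which can flatter a pathway when later steps fail. That requires a claim about those later steps, however. With rskn-1, the trap is to read a bright loop as increased output, although the mutation suppresses activated Ras and enhances weak mpk-1. Ras-driven small oocytes are linked to activation elsewhere, in early pachytene.

Your comparison asks only whether two antibodies detect the same phosphorylated protein. The extra diphospho-MPK-1 is there in the loop whatever the oocytes do, so nothing downstream separates your measurement from your conclusion. Run the pooled staining as planned, and score the bright loops as positive.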